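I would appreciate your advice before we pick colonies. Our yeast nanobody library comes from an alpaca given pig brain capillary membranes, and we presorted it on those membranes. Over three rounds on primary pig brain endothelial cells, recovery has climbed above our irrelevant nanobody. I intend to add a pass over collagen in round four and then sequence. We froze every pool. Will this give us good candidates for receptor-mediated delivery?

Your counts arise from yeast sticking to anything in the well, including extracellular matrix laid down by the cells. Capillary membranes carry matrix too, so immunization and presorting may have made matrix binders the majority. The irrelevant nanobody cannot expose this, and one late collagen pass would probably leave most of them.

Return to the presorted stock and proceed as follows.

1. Culture your endothelial cells from 90% confluence for 4–6 days with a tolerated dose of 500 kDa dextran sulfate.
2. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and verify that matrix remains.
3. Begin every round by rocking induced yeast on blocked matrix for two hours at 4°C in PBS with 1% BSA.
4. Move unbound yeast and two washes onto blocked live cells for two hours. Wash three times, scrape, count, and regrow.
5. Count matrix-bound yeast too, and calculate recovered over applied for each substrate.

Pick colonies once cell recovery is well above both matrix and control recovery. The benefit for nanobodies is inferred, so confirm soluble candidates on live cells.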